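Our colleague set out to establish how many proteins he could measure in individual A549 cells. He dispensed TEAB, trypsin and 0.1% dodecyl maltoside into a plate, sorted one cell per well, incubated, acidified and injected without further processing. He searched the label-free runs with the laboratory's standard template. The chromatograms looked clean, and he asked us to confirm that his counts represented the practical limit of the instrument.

That conclusion is premature, because his preparation leaves cysteines free to oxidize or remain in disulfides. Filtering his precursor table for cysteine will probably leave very little.

He should repeat the preparation with fresh dithiothreitol (DTT) in the digestion mix, beginning at 1 mM. Alkylation would add handling and side reactions, and he can do without it by promptly acidifying to about pH 2 and keeping the plate cold until injection. He must also remove fixed carbamidomethylation from the template, or the recovered peptides will stay invisible. A plausible reward is 15 to 20 percent more precursors, with about half that gain in proteins.

As smaller refinements, he could supplement trypsin with Lys-C to leave fewer sites uncut and lower the detergent to 0.01%, which can be enough.

DTT has not helped uniformly across laboratories. He should test 0, 0.5, 1 and 2 mM on one plate of size-matched cells, with randomized injections and no match-between-runs or multi-cell references, before claiming any limit.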